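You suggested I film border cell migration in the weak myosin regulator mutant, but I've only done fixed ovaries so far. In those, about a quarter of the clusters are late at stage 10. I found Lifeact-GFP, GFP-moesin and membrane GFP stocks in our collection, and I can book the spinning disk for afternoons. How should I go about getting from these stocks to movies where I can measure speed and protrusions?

I'd start with membrane GFP, which outlines protrusions without binding actin. GFP-moesin is a good second choice, whereas strong Lifeact expression can itself disturb actin.

1. Check whether the stocks need a driver. For UAS lines, use slbo-GAL4, and cross one reporter copy into both mutants and controls. Practice on controls meanwhile. A reporter that controls tolerate may worsen a weak mutant, so before filming, repeat your fixed stage 10 scoring on both genotypes with and without it, using siblings at one temperature. If it widens the gap between mutants and controls, try another reporter.
2. Feed young females wet yeast for one to two days at 25 °C.
3. Prepare Schneider's medium with 15% fetal bovine serum, 0.2 mg/ml insulin and penicillin/streptomycin, at pH 6.9 to 7.0.
4. Dissect early stage 9 chambers out of the muscle sheath within 15 minutes, discarding nicked and older ones. Mount on a gas-permeable dish under a coverslip with spacers, edged with halocarbon oil.
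5. For speed, image several chambers at 20x every 2 to 3 minutes for up to 4 hours. For protrusions, use 40x and 1 to 1.5 µm steps every 30 to 60 seconds for 30 minutes.
6. In Fiji, correct drift, track the cluster center, and score protrusion number, direction, length and lifetime blind.

Controls should move at roughly 0.5 to 1 µm per minute. If they stall, check damage, pH and laser power. With only a quarter delayed, aim for 20 to 30 movies per genotype, and record detachment too, since late clusters may simply start late.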